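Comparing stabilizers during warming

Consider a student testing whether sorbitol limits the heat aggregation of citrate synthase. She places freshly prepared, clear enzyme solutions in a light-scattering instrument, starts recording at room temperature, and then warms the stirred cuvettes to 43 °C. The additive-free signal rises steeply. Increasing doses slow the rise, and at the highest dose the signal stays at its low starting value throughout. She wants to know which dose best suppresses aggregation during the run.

Large particles dominate scattering, so aggregates that have finished growing can give a constant signal. This matters when damage precedes observation, as in freezing and thawing, where recovery must be measured by centrifugation. Here, recording began on undamaged enzyme and continued through the heating. Large aggregates could not have formed without lifting the signal above its baseline.

The ordinary reading therefore holds. The student should measure each trace's initial rate of rise, divide by the additive-free rate, and compare doses. Her highest dose best suppresses detectable aggregation under these conditions.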